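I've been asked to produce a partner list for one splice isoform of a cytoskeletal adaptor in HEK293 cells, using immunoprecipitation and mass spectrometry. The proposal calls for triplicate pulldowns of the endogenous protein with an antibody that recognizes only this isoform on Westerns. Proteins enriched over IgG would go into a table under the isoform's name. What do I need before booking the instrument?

Enrichment over IgG will tell me what this antibody collects. To put an isoform's name on the table, I need to know that collecting those proteins requires that isoform. If the antibody also catches the sister, the sister's partners could be enriched in every replicate, with IgG perfectly clean.

The Western doesn't settle this, since a pulldown uses far more lysate and different binding conditions. The known case is a PKM2 antibody that discriminates on blots but recovers PKM1 and IP3 receptors from HeLa CHAPS lysates even without PKM2. My antibody and cells differ, so I'll treat that as a reason to check.

First, I need a knockout that removes my isoform and spares the sister. Deleting the whole gene would remove both and hide the problem.

Second, each replicate gets four pulldowns, processed together: antibody and IgG from wild-type lysate, and the same pair from knockout lysate. I'll match protein and antibody amounts and save inputs.

Third, I'll look for each isoform in the eluates using its unique peptides, backed by selective blots. I'll look for the sister even if it is undetectable in the input. Finding it in wild-type eluate alone would be ambiguous, because it could be riding along in mixed oligomers with the bait.

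Fourth, I'll measure bait, sister and candidate partners in both inputs. A partner missing from the knockout eluate means little if the cells no longer make it. Losing the bait can also raise the sister markedly, which may exaggerate cross-capture.

Finally, I'll sort the hits. Those still above IgG in the knockout get listed as unresolved. They may yet associate with my isoform, and I'd first try another antibody validated by knockout IP. Only those lost from the knockout eluate but retained in its input get the isoform's name.

I'll obtain the knockout, then book time for twelve eluates plus inputs.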